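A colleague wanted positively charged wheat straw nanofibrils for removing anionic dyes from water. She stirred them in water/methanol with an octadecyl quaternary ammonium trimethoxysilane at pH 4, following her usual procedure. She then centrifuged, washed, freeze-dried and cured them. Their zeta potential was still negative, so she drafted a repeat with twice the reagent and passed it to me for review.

Readings like this arise when silane rinses off before heat can fix it. At pH 4 it probably condenses too slowly to withstand washing, so doubling the amount is unlikely to help. She should hydrolyze it for two hours at pH 8, react it with the fibrils at that pH for a day at room temperature, and then finish as before. Some aggregates are likely. Because the evidence comes from a single fibril type, she should confirm that her product remains positive after ethanol washing, with untreated straw fibrils alongside.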